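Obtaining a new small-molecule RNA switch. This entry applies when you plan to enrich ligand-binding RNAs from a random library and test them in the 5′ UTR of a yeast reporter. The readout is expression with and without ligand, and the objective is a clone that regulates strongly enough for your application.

1. Use Capture-SELEX by default, because it delivers switching clones much more frequently than column SELEX.

2. Screen any late column pools already available. For doxycycline, a nearly inactive column pool is known to harbour a strong yeast switch that capture leaves rare, probably because it binds the capture oligonucleotide poorly. Allow for similar misses with other ligands.

3. If you need maximum regulation, test bead loading. Put equal amounts of two labelled RNAs on separate portions: a known aptamer with your docking sequence paired in its own structure, and a well-captured control. Much poorer loading of the former shows that your conditions disfavour such folds, though your library may contain no strong one.

4. Whichever pools you screen, presort for ligand-free expression and assay about 100 clones per pool singly, because averages hide rare switches. Favour column rounds 6, 8 and 10, as earlier ones can yield nothing.

5. Vary the best hit's closing stem in length and stability, since both affect performance.

6. Commit to a new, parallel column selection only if you need the strongest switch and step 3 shows poor loading. Otherwise, continue with capture.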